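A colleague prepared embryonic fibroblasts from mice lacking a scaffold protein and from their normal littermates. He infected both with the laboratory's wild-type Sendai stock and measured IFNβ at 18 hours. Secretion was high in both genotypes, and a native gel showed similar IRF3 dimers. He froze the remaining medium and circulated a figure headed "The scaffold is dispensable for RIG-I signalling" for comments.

Fibroblasts can answer wild-type Sendai with abundant interferon even when they lack a protein that contributes to RIG-I signalling. His figure therefore supports only a narrower heading: IFNβ secretion was unchanged with this virus, dose and time.

The most valuable addition is a change of stimulus. He should compare the wild type with established strains defective in the C or V antagonist under identical conditions, and include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. He should be looking for a partial loss.

The gel does not close the question, because IRF3 can dimerise while other branches falter. For NF-κB, he should assay IL-6 in the frozen medium and confirm any drop by DNA binding. For IRF7, he should follow non-α4 IFNα transcripts and secreted IFNα from early in infection, as transcript differences can reverse by 24 hours.

Defects with several stimuli, corrected by restoring the scaffold, would outweigh his negative result. Uniformly normal responses would support dispensability in fibroblasts, allowing for redundancy. The precedent is limited to TRAF6, so neither outcome can be assumed.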